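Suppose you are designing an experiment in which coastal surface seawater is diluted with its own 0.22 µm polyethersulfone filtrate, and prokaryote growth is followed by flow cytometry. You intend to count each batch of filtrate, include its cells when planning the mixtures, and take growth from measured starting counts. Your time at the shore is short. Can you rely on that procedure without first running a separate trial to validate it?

Yes, you can. The calculation is a mass balance, and the quantity that varies between setups is one you will be measuring as you go.

Why do we bother? About a tenth of the heterotrophic prokaryotes in this water get through that filter. They are smaller on average than those held back, and proportionally richer in groups such as Pelagibacterales. With other membrane materials, passage runs from about 1% to a quarter, so your own count is the one to use.

First, filter each batch with the membrane and volume your experiment requires. Stain whole water, fresh filtrate and a cell-free blank, and run all three at identical settings that pick up small, dim cells.

Second, if the filtrate reads above the blank, calculate f = (filtrate − blank)/(whole water − blank). If it doesn't, treat the starting carryover as negligible. On a day when you cannot count it, take 0.12 for polyethersulfone.

Third, add up both sources of cells. If N is the abundance in whole water and D is its share of the mixture, you start with N₀ = N × [D + (1 − D) × f]. Try D = 0.2 and f = 0.12. You get about 0.3N, where the label on the bottle implies 0.2N. Believe the label, and over 24 hours you will credit the cells with about 0.4 per day of growth that never occurred. Dilute further and the error gets bigger.

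Fourth, count every mixture at time zero and again at time t. Net growth is ln(Nₜ/N₀)/t. Subtract only the cell-free blank, because the cells from the filtrate are part of your population.

Finally, incubate filtrate on its own, even if it began at background, since a few passing cells may multiply. Put that bottle and those counts into the main experiment, and go ahead.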